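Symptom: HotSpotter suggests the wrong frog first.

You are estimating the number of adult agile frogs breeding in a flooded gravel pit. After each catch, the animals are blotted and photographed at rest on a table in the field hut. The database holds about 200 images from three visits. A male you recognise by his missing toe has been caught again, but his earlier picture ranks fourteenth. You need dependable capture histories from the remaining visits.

Remedy: Photograph each frog under shallow water while a helper holds its hind legs back by the ankles. Rinse it first, then lower it briefly, back up, into a patternless container of clean, amphibian-safe water. Extend the legs gently to the same position each time, stopping short of straight and avoiding any twist. Keep fingers clear of the lower-leg bars. Block direct light, switch off the flash, and aim squarely at the back once the ripples die away. Replace dirty or bubbly water.

Cause: Blotting leaves the shadows made by skin texture and muscle, and HotSpotter can match them as though they were pigment. Immersion removes most of them along with the glare. The ankle hold displays markings that resting frogs hide and swimming frogs show inconsistently.

Fallback: Without a helper, or with fragile frogs, leave the animal unrestrained in water and examine at least ten candidates. Expect that to find roughly nine matches in ten. The evidence is narrow, so confirm the rankings with known recaptures at your site.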